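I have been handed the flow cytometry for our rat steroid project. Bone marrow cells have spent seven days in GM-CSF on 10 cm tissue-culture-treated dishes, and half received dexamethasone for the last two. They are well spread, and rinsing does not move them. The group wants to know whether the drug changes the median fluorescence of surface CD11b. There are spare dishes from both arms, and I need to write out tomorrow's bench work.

My biggest decision is how to get these cells off the plastic. I could leave them in Accutase at 37°C, but on tightly attached mouse GM-CSF macrophages a warm digestion lowers CD11b staining, probably by proteolysis, and still leaves about half to be scraped. Ten minutes at room temperature keeps staining comparable to an enzyme-free harvest. Handling both arms alike would not make warming safe, since steroid-treated cells need not lose the same share of signal.

I will therefore keep the digestion short and finish mechanically.

1. I rinse each dish with PBS lacking calcium and magnesium.
2. I add 4 mL of room-temperature Accutase and time ten minutes on the bench. However many cells stay attached, I add neither heat nor time.
3. I pipette the loose cells into cold medium with 10% serum.
4. I gently scrape the rest into cold PBS, rinse the dish, and pool everything.
5. I spin at 300 × g for ten minutes, wash, and stain, including a viability dye.

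The evidence for these conditions is limited and comes from mouse cells, so the spare dishes must go first. In each arm, I will harvest replicates as above and parallel replicates with EDTA on ice for 15 minutes, followed by scraping. Within matched live-cell gates, I will divide the intensity after Accutase by the intensity after EDTA for every marker. If a ratio falls below one by more than the replicate variation, I will shorten the digestion or use EDTA throughout.

I also need to compare viability and subset proportions. Even unwarmed Accutase can shift subset frequencies, while the EDTA harvest may kill around a third of the cells and lose subsets itself. Density-gradient debris removal can clean that sample up if necessary. I will keep one dish type throughout and record it with the harvest conditions.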